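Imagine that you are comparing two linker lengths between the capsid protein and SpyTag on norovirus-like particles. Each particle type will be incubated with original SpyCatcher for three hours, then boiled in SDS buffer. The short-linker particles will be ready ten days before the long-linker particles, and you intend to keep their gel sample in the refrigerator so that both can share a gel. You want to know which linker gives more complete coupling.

**Question 1. If the short linker gives the stronger conjugate band, has it coupled better?**

You could not conclude that. In this system, prolonged storage of SDS-denatured samples raises the apparent coupling efficiency, so the schedule favors the short linker. This is known from hands-on experience, without published measurements or an established size that you could subtract. The isopeptide bond survives boiling and gives the same shift whenever it forms, so the gel counts conjugate made in the refrigerator along with conjugate made in the reaction. One possible explanation is that some SpyCatcher refolds in SDS.

**Question 2. How would you find out whether a ten-day wait is acceptable?**

Boil the particles and SpyCatcher separately in SDS sample buffer, then mix them at the concentrations of a normal gel sample. These partners never meet before boiling, so any conjugate must have formed afterward. Boil a sample of a real reaction alongside them.

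Split both samples. Run one aliquot of each immediately and the other after ten days in the same refrigerator. For every lane, use densitometry to calculate:

Efficiency = conjugate signal / (conjugate signal + uncoupled tagged capsid signal).

Conjugate that increases with storage shows that the delay distorts the measurement. The wait is acceptable only when the control remains free of conjugate and the fresh and stored reaction aliquots agree.

**Question 3. What is the best way to compare the linkers?**

Remove the wait, which deals with the storage effect whatever its cause. Adding excess SpyTag peptide before the SDS and freezing the boiled sample at −80 °C are untested measures for occasions when storage is unavoidable, and they would need comparison with a fresh aliquot. Here you can simply change the schedule. Have a gel ready for each three-hour endpoint, load straight after boiling, and choose the linker from those two fresh measurements.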